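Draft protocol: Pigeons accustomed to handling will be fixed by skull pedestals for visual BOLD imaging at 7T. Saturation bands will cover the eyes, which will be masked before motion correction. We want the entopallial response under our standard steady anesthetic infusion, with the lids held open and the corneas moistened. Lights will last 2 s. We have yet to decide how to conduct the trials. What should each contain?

Comments: Artifacts from the large eyes are the usual fear, but the bands and mask deal with them.

A long series of meaningless stimuli ordinarily invites a subject to stop attending. Awake, habituated pigeons close their eyes and doze, probably weakening the average, which is why they are scanned thirsty and given a sip with each light.

That problem requires a bird with wakefulness to lose and eyelids that it can close. Yours has neither, and the anesthetized response is the very thing you want. Water could not motivate it and might be inhaled. Plain passive presentation is right, without overnight water restriction or rewards.

1. Let anesthesia stabilize, with routine physiological monitoring.
2. Present each 2 s light alone, followed by 28 s of darkness, in runs of 30.
3. Locate the responsive entopallium with the first run.
4. Average the remaining trials as percent change from the preceding 2 s.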